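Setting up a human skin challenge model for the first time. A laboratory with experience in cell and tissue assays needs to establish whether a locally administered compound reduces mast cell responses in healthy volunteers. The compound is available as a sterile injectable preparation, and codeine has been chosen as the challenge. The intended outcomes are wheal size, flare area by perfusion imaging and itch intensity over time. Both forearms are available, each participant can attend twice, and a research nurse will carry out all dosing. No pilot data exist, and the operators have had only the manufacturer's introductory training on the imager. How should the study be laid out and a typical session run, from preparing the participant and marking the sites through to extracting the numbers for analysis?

Use a randomised, double-blind comparison of compound and vehicle on opposite forearms, swapping sides one to two weeks later. First run a pilot in four to six people to practise, choose a submaximal codeine dose and estimate variability for the sample size. Codeine phosphate at 0.1 to 1 mg/ml in 50 µl is a reasonable starting range.

Even without itch or a wheal, injecting saline can produce a few square centimetres of flare, and a compound may add more, masking inhibition. This varies with compound and setup, so image compound and vehicle alone in the pilot to check the size and duration of any flare.

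Exclude opioid hypersensitivity, stop antihistamines a week beforehand, and avoid caffeine and exercise that day. Keep anaphylaxis treatment available. Rest participants for 20 minutes at 22 to 24 °C, and mark three volar sites per arm, at least 5 cm apart, avoiding veins and creases. These receive codeine, saline to measure the background from injections and pretreatment, and histamine to reveal effects downstream of mast cells.

Take a baseline image, then inject 100 µl of compound or vehicle intradermally. Wait about 30 minutes for any flare to fade, longer if your pilot requires it, rescan, and inject the challenges into the same spots, one at a time so itch is attributable. Record itch from 0 to 10 every minute, image at 5, 10 and 15 minutes, then measure two perpendicular wheal diameters.

Keep imager distance, settings and lighting fixed, with the arm cushioned. While still blinded, extract flare area above one predefined threshold, such as baseline mean plus two standard deviations, mean wheal diameter and itch area under the curve. Compare treatments within participants.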